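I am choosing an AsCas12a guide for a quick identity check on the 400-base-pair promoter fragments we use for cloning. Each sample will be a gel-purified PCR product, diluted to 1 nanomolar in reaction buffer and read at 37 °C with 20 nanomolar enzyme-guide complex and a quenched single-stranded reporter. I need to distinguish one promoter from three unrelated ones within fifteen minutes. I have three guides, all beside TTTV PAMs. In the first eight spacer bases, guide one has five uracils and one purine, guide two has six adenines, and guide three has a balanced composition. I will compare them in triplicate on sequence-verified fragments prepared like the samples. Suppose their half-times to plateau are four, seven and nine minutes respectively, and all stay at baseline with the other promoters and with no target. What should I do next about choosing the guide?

Guide one's sequence does give a reason to look twice. Uracil-rich RNA pairs relatively weakly with DNA, and the first spacer bases are where Cas12a begins opening its target, so such a seed can slow recognition. But you will have measured the whole reaction on the right fragments, at your working concentration and temperature. Whatever penalty that seed carries is already included in its four minutes. Uracil runs can also terminate polymerase III transcription in cells, which has no bearing on a complex supplied in a tube.

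Would the ranking hold for your real samples? With 20 nanomolar complex and 1 nanomolar target, there is enough enzyme to engage every fragment even if only part of the preparation is active. The times combine target recognition with reporter cleavage, and may reflect differences in guide loading, so they do not establish which sequence binds best. They do describe the assay you will use, and gel purification and dilution make your samples much like the test material. You are not asking the guide to find scarce targets in genomic DNA.

Your deadline leaves a comfortable margin. If the curves approach their plateaus roughly exponentially, the three guides reach about 93, 77 and 69 percent by fifteen minutes. All would probably serve, but guide one has the most room for error. If a dilute sample reacted at half the speed, it would still pass its halfway point at about eight minutes.

Speed would be no advantage if it came with false positives, yet the no-target wells and all three other promoters stay at baseline. Discrimination against single mismatches remains untested, but you are separating unrelated sequences, and you have tried the very alternatives that could turn up.

Given those results, I would choose guide one and start checking fragments, with a known positive and a no-target well in each run. I am confident in it for this use, and neither redesigning the seed nor working out why it is fastest would be likely to improve your calls.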